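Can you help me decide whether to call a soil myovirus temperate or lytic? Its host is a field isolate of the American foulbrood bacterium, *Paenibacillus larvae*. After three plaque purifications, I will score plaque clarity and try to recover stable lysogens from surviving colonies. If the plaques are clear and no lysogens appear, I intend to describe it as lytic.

Plaque clarity and lysogen recovery arise from everything in the inoculum. Among soil myoviruses on a host identified as *P. larvae*, a triple-purified stock can contain two unrelated phages. Such a stock can give clear plaques and no stable lysogens although one member's close relative gives hazy plaques and lysogenizes. Whether mixing causes that difference is unknown.

Sequence your assay stock, assemble all reads de novo and examine every well-covered contig. Withhold the classification until you see one phage genome without mixed bases, or have separated, verified and retested the members.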